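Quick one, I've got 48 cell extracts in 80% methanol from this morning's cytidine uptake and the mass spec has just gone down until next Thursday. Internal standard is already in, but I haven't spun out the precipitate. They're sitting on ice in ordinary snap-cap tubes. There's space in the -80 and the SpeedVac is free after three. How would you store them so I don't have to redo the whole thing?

Spin them now and put the supernatants in the -80. Cytidine should be fine in 80% methanol until next Thursday, and the internal standard will help correct for small losses, so you shouldn't need to redo anything.

Centrifuge at about 16,000 g for ten minutes at 4 °C, then transfer the same volume from each into screw-cap tubes, ideally with O-rings. Removing the pellet limits any residual enzyme activity, and screw caps prevent leaks and evaporation. Keep the pellets if you need them for protein normalisation. If you only have snap-caps, close them firmly and store them upright in a lidded box. The extracts may stay liquid, which is fine, but use methanol-proof labels.

I'd skip the SpeedVac unless your method normally needs drying to concentrate the samples or change solvent. In that case, dry without heat after three, store at -80 and reconstitute on the day. If you can't spin them today, freezing them as they are and spinning next week is also reasonable.

Store a blank and a few standards or QCs in the same solvent alongside them, so you can check for losses against fresh standards. On Thursday, let the tubes reach room temperature before opening, then vortex and spin again, as more precipitate often forms in the cold.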